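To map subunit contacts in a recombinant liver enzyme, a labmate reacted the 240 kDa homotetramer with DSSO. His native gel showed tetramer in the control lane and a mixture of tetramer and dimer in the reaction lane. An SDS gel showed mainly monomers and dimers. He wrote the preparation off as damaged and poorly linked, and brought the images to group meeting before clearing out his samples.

Neither image justifies that verdict. After DSSO treatment, weakly joined dimers can separate inside a native gel despite being paired in solution. Scarce covalent tetramer may just reflect an interface that is small or has no lysines.

The dissociation could still be real, so he should test it by size-exclusion chromatography. Both samples go over one column resolving 120, 240 and 480 kDa, in physiological buffer at comparable concentrations. If the reaction elutes like the control, he should collect that peak and proceed. If other species appear, he should pool only cleanly separated tetramer, abandoning the batch only if the pool is too small. Should the control also dissociate, he needs another solution measurement at the working concentration.

Next, reducing and nonreducing SDS gels with untreated controls will distinguish disulfides from cross-links. He should digest monomer and oligomer bands separately, calling links intersubunit only when extracted ion intensities show them absent from the monomer. Finally, most links should fit within about 26 Å between alpha carbons on any available structure.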